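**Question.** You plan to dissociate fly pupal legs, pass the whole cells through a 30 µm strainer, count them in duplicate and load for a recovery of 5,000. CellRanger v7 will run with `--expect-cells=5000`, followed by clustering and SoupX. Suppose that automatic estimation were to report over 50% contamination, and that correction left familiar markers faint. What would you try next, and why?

**Model answer.** The reported fraction describes whatever an earlier classifier accepted as real. If a classifier lets through items containing only background, a figure pooled across its selections can overstate the background in the real items. I would therefore examine the input before adjusting the estimator.

SoupX judges contamination from marker genes appearing in clusters that should not express them. A cluster of empty droplets would score close to 100%, which is probably why surplus low-UMI calls can inflate the estimate severalfold. The faint markers could then reflect overcorrection of a perfectly usable preparation. Setting `--expect-cells` does not rule this out, because it guides the algorithm but imposes no cap.

I would check for calls far above 5,000 and a separate low mode in the log-UMI histogram. Finding both, I would rerun with `--force-cells=6000`, increasing this if the low mode disappeared entirely, since real cells might then be excluded. Next I would place a threshold in this library's valley and discard barcodes beneath it that lack distinctive markers. After reclustering, I would repeat `autoEstCont` with the full raw matrix. If overcalling was responsible, the estimate should fall and hold steady across nearby caps.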